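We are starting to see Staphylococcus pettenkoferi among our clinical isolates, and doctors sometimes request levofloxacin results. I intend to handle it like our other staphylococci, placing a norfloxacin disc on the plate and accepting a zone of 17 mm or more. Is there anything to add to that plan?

A zone reflects the species, its growth rate and the inoculum as well as resistance, and yours measures norfloxacin as a stand-in for levofloxacin. In S. pettenkoferi, levofloxacin-resistant isolates can still produce zones comfortably over 17 mm, so your plan can clear a drug that should be reported resistant. Add levofloxacin broth microdilution for every isolate of this species, however wide its zone. Report from that minimum inhibitory concentration, using resistant for values above 1 mg/L and susceptible at increased exposure for values above 0.001 up to 1 mg/L.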